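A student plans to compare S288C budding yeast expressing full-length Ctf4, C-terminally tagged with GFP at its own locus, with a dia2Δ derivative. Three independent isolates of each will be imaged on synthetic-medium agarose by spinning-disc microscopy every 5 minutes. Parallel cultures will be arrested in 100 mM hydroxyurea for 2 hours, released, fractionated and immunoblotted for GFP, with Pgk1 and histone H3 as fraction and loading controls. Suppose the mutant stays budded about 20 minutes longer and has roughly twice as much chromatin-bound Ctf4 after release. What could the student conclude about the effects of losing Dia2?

Each cell makes all its Ctf4 as a GFP fusion, so a damaging tag would be felt in every S phase. However, the protein is full length, expressed from its own promoter, and generally tolerates C-terminal tags. Both strains carry it, so it would have to cause a substantial defect specifically without Dia2 to explain the difference. That is unlikely, and comparing growth and hydroxyurea tolerance with untagged strains would check it easily.

On the agarose pad, cells have nutrients and receive brief illumination every 5 minutes. Light stress could slow a sensitive mutant, but ordinary spinning-disc exposures are unlikely to add 20 minutes. The delay spans four frames and fits the known replication stress of dia2Δ cells.

In hydroxyurea, cells entering S phase slow their forks and keep Ctf4 at replisomes. After washout, they finish replication and dismantle those replisomes. A mutant cell may finish later, and it also lacks the ligase subunit that promotes helicase unloading. Either could give twofold more bound Ctf4 at a fixed time. This limits the mechanistic interpretation, although both would be real consequences of the deletion.

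The student can conclude that losing Dia2 lengthens the budded phase by about 20 minutes and leaves roughly twice as much Ctf4 on chromatin during recovery, given clean fractions and normalisation to H3. This is consistent with impaired replisome progression or removal, but does not show that Dia2 directly degrades Ctf4 or that retained Ctf4 causes the delay. Total Ctf4 and DNA content across the release would help separate abundance, slower replication and persistent binding.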